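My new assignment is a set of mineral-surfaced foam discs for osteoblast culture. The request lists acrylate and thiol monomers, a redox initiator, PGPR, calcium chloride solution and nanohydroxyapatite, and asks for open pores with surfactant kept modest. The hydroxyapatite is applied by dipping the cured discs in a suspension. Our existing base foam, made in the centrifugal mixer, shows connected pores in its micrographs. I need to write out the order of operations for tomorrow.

These ingredients make me pause over when to add the PGPR. When particles and a little surfactant stabilize an emulsion together, premixing them can prevent a stable emulsion, while adding the surfactant after all the water can leave closed pores. In that case I would dilute it in monomer, add it before the last water portion and emulsify by shaking. I would also test that order myself, since labs have had uneven results.

But this hydroxyapatite goes onto discs that are already solid. The emulsion contains no particles whose wetting could change, and no particle shells for the PGPR to get through. It is an ordinary surfactant emulsion, so our normal procedure applies.

1. I will dissolve the full, established PGPR dose in the monomers at the start, handling the initiator as our base recipe specifies.
2. I will add the calcium chloride solution in portions, keeping the salt because it limits Ostwald ripening.
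3. After each portion, I will run the centrifugal mixer at our usual settings until no free water remains. It already works for this emulsion.
4. I will fill the molds, cure the foam and cut the discs.
5. I will fracture a spare disc and confirm by electron microscopy that this batch has windows between its pores.
6. I will dip the remaining discs, rinse off loose mineral and dry them, then image another to see whether the coating has blocked any openings.
7. I will stain with alizarin red alongside a rinsed, undipped control, since leftover calcium salt could also take up the dye.
8. I will check cell attachment and viability on discs prepared exactly as they will be used.

If the mineral turns out patchy, I will adjust the dipping step. The mixing order can stay as it is.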